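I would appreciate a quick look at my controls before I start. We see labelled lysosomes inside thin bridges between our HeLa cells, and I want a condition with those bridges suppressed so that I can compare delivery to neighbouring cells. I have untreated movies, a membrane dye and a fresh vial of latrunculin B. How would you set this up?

Most people would reach for the latrunculin B, and here that is right. It backfires in Dictyostelium, where it induces nanotubes and 50 µM cytochalasin D is the appropriate substitute. HeLa cells are mammalian, so the usual suppression is what you should expect.

Run latrunculin beside matched DMSO, choosing the lowest dose that clears bridges in live, membrane-stained stacks while leaving cells viable. Keep it present during the assay. Then subtract delivery in treated dishes from delivery in DMSO, and present that as the portion sensitive to latrunculin.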